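Stain a mangabey's blood cells for interferon, blocking secretion eight hours after stimulation, and you might decide that they hardly respond to virus. They do respond, but briefly, and whatever left the cells before your block is invisible.

You can make a similar mistake with a bacterial culture that turns brown. The pigment's precursor peaks around first colour, then nearly disappears, probably by oxidising. Analyse the darkest flask and you may reject the correct pathway.

In each case, the evidence leaves before the observer arrives. Now try this one.

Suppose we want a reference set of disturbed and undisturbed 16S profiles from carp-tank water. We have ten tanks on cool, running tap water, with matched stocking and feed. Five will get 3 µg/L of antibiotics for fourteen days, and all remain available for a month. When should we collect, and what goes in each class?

That month includes two weeks of flushing without any drug. Our fleeting product is the shifted community, which probably leaves with the outflow. Collect at the end, and you risk filing ordinary-looking water as disturbed.

But don't borrow the immunologist's haste. The evidence is thin, yet a dose this low can take two weeks to register in water. The shift can then fade within a week, even while fish skin stays changed. So collect at baseline, day 14 and day 21, and sequence day 14 first. Baselines and controls are undisturbed. Treated water enters the disturbed class only when it lies further from same-day controls than they lie from each other. Expect day 21 to read "no detectable disturbance", and record its exposure history separately.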